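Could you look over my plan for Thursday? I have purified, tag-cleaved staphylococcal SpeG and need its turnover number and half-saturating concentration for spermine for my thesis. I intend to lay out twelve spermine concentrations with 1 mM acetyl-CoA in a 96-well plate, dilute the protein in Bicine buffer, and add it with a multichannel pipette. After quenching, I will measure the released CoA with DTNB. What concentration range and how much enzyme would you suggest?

Change the order of addition first. SpeG should stay with spermine throughout dilution, and acetyl-CoA should start the reaction. Spermine also binds between the subunits, which appears to prime the enzyme. Adding polyamine-free protein last can understate catalytic efficiency roughly a thousandfold and make the curve sigmoidal.

1. In 70 mM Bicine pH 8.0, 40 mM NaCl and 0.01% Triton X-100, dilute reductant-free enzyme to 100 µg/mL with 4 mM spermine.
2. Prepare a 40 nM monomer stock in buffer with 0.4 mM spermine.
3. Dilute it twentyfold into twice each test concentration, reaching 1.5 mM final. Include the 10 µM final carryover in your concentrations.
4. Pre-incubate 50 µL portions, extending the wait until rates level off.
5. Add 50 µL of 2 mM acetyl-CoA at 22°C. Quench within five minutes, cutting time or enzyme to approach 10% consumption.

Fit v = Vmax·Sⁿ/(Kⁿ + Sⁿ), where S is spermine concentration. Expect n near 1 and half-saturation, K, around 60–70 µM. The mechanism is unproven and other assay conditions may contribute to the gain, so include an otherwise identical unprimed series and report your mixing order.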